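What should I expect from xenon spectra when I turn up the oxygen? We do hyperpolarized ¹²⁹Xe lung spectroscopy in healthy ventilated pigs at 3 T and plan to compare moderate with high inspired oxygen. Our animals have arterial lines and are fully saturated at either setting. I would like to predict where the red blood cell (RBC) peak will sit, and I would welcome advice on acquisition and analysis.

Expect it to drop about 2 ppm between 40% and 100% oxygen, and calibrate it against arterial oxygen pressure (PaO₂). The human calibration predicts a rise with saturation followed by a plateau. Pigs go the opposite way and appear to continue after arterial hemoglobin is full, so saturation cannot track the change. The membrane peak remains near 197 ppm.

1. For PaO₂ of roughly 180 to 390 mmHg, plan with RBC shift ≈ 208.8 − 0.01 × (PaO₂ − 180), in ppm. Across that span, allow for an RBC line about 10 Hz broader and an RBC-to-membrane ratio about 20% higher.

2. Keep lung inflation the same, give each setting about 20 minutes, and sample PaO₂ immediately before acquiring. Randomize the settings or finish back at baseline. Save gadolinium for afterward, since it could confound the shifts.

3. Fit the time-domain signal using Lorentzians for gas and RBC and a Voigt line for membrane. Seed the fit from your own averaged spectrum. Bounds built around the human 218 ppm can miss the pig peak, which is near 211 ppm even on room air.

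4. Report the RBC-membrane separation as well as gas-referenced shifts. It should shrink from around 12 to 10 ppm, with the membrane moving only about 0.1 ppm. Equal movement of both peaks points to the reference.

5. Most importantly, regress your shifts on measured PaO₂. Include intermediate settings to look for curvature. Sparse evidence reaching into hypoxia favors shift = a − b × ln(PaO₂).

6. If you later predict PaO₂ from spectra, keep linewidth and its interaction with shift only if they help in held-out animals. Compare the same lobes, since both quantities vary by region.

These figures rest on little evidence, so confirm them with your own regression. Don't carry them over to people, other species or diseased lungs. Regional oxygen maps calibrated on systemic arterial blood remain unvalidated.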